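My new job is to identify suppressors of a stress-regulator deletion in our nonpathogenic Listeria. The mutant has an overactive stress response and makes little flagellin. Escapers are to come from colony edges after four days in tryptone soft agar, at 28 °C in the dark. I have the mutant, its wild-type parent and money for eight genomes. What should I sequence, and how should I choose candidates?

This selection has no finishing line: a cell that has recovered still gains by getting better than normal. Under such conditions one lineage can collect a cure and an unrelated advantage. Both will recur, and the advantage may recur more neatly if only one gene can supply it.

Here the cures could be spread over many stress-signalling genes, while faster spreading might come from a single motor component. Even wild-type Listeria can pick up changes in the switch gene fliM within days, probably as adaptation to the agar. Seven escapers and a parent could thus give me a unanimous vote for the wrong gene.

I'll spend the money on both unselected parents, four independent escapers and two independent wild-type edge isolates. The wild type gets identical medium, temperature, darkness and time, and I'll purify its edges however ordinary they look. Then I'll subtract parental variants, checking for large deletions too, and set aside genes mutated in both backgrounds. The remainder I'll group by operon and pathway, favouring damage to activators of the stress response, even if each gene is hit only once.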